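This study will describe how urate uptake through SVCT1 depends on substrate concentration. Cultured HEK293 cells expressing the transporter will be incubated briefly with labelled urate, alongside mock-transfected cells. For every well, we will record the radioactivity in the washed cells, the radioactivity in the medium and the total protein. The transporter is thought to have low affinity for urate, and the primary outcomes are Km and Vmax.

Low affinity means that the curve must reach millimolar urate, which is difficult to dissolve in neutral buffer. A conventional series would either stop too early or contain less dissolved substrate than intended. We therefore plan to work at pH 10, where 1.5 mM is practical.

Our working expectation is that five-minute uptake will be about the same as at pH 7.4. Roughly half of urate becomes dianion at pH 10, and an added allowance for cell stress would suggest that more than half the activity is lost. We will apply neither discount, because SVCT1 urate uptake does not simply follow the bulk monoanion concentration. Its sensitivity to acid does not predict its response to alkali either. The tolerance is unexplained and rests on limited evidence, so verification comes first.

1. We will prepare sodium-matched Krebs–Ringer buffers at pH 7.4 and pH 10, using 20 mM CAPS for the latter. CAPS cannot be relied on to buffer the neutral solution.
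2. We will confirm that five minutes lies within the linear phase, then measure uptake of 10 µM labelled urate in both buffers.
3. Clearance will be calculated as cellular counts per milligram per minute, divided by counts per microlitre of medium. Mock clearance will be subtracted at each pH.
4. We will estimate the alkaline-to-neutral ratio and its confidence interval. If it is near one and the cells remain intact, the series will proceed at pH 10. Otherwise, we will report neutral clearance over the soluble range.
5. Rates, obtained as clearance times concentration, will be fitted to v = Vmax × S/(Km + S). A Km near the top concentration will be flagged as poorly constrained.
6. Constants will be reported as pH 10 values, since equal tracer uptake establishes only a similar Vmax/Km.
7. Physiological experiments will remain at pH 7.4, including a cross-check of affinity from urate's inhibition of ascorbate uptake.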